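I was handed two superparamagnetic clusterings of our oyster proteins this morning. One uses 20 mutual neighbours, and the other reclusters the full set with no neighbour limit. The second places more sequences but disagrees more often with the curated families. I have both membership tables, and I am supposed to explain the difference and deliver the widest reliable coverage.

I shouldn't assume the newcomers are responsible. They may be mostly right, while extra edges spoil families that were already settled. That pattern has limited evidence behind it, so I'll split our error change into the change among shared sequences, plus errors among gained ones, minus former errors among lost ones.

For coverage, I'll step through K=2, 6, 20, 64 and all neighbours. After each round I'll freeze the clusters that melt without subdividing, carrying forward only one central representative apiece and the unassigned sequences. Later edges then cannot undo earlier placements.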